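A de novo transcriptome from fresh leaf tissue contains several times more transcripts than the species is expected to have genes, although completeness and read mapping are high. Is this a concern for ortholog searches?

No, this is normal. Assemblers report isoforms, alleles and fragments separately, so several transcripts per gene is expected, and high completeness and mapping suggest a sound assembly. You only need to reduce the redundancy first, so that variants aren't mistaken for paralogs.

Predict coding sequences with TransDecoder, retaining those with DIAMOND or Pfam support, and keep the longest protein per assembler gene. That is a better choice than the longest transcript, which may contain a retained intron. Then run CD-HIT on the proteins at about 98 to 99% identity. Going much lower risks merging real recent duplicates. Rerun BUSCO in protein mode, where duplication should fall while completeness stays within a point or two, and take that set into OrthoFinder.

If completeness drops noticeably, try EvidentialGene on the full assembly, since it selects representatives without relying on the assembler's gene groupings. If duplication stays high, it may reflect polyploidy or an older genome duplication, both common in plants. Keep those copies and resolve them with gene trees, as insisting on strictly single-copy orthogroups would discard many useful loci.

Hold on to the unfiltered assembly, and search it before concluding that a particular gene is missing. Even then, the gene may simply not be expressed in leaves.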